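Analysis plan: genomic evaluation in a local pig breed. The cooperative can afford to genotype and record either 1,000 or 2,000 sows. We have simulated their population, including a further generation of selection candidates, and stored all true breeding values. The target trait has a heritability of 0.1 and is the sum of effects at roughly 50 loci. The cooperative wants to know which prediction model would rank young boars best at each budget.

The primary comparison will be a tuned random forest against GBLUP. Additivity does not guarantee that GBLUP wins, since it shrinks all markers under one prior variance, while trees can select those near large QTL. We expect a small forest advantage at 50 QTL, helped by the limited sow numbers and weak heritability.

QTL number will be the main design factor. Nested sets of 50, 100 and 5,000 loci will be crossed with both budgets and heritabilities of 0.1 and 0.5. The smaller sow set will lie within the larger. Adding loci should erode forest accuracy and leave GBLUP almost untouched, reversing their order.

Settings will be chosen on one reserved replicate and frozen for 20 shared replicates. Accuracy will be the correlation between predicted and true values in candidates. Each scenario will report forest minus GBLUP, averaged over replicates, with its standard error and the slopes of true on predicted values.

Because the crossover is poorly established, recommendations will apply only to our simulated population. We will also fit Bayesian variable selection before calling any model best.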